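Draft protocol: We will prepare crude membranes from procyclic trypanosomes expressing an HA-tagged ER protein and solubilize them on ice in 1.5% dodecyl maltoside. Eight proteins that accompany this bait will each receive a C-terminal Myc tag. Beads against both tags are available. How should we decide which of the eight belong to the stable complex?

Comments: Whatever test you choose will sort unlike candidates into members and rejects. If it demands a behaviour that only some members show, the others vanish systematically. In food-plant surveillance, requiring DNA fingerprints from two enzymes discards resident Listeria strains that one enzyme fails to type, possibly because of methylation.

With two kinds of bead, the tempting demand is recovery in both directions. Real subunits can fail that, perhaps by dissociating during capture, leaving your list too short. Reports are mixed, so test this in your complex.

1. Begin with native PAGE, blotting for bait and candidate. Run untagged cells for each antibody, because anti-HA can itself produce a large, complex-like band.
2. Where a candidate's band is missing, dilute the detergent stepwise before retagging, rejecting or downgrading it. One subunit can be stripped while the rest stay together.
3. Precipitate both ways with negative controls.
4. Accept reproducible co-migration plus specific recovery in either direction, and call co-migration alone provisional.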